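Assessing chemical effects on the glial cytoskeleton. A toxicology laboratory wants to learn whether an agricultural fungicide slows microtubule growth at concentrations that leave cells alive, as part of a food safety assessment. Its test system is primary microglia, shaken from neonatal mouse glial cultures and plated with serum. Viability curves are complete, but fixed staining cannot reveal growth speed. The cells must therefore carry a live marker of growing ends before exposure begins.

Although microglia are reputedly hard to transduce, this preparation generally needs neither an evolved microglial capsid nor a week's incubation. Supply the plus-tip marker as a single-stranded CBh vector in commercially available AAV-DJ. The volume in milliliters is the cell count times 5 × 10^4, divided by genomes per milliliter. Expose and record two days later, when fluorescence is typically low and uniform, without measurable induction of inflammatory markers. Because the evidence is narrow and outcomes vary by laboratory, first establish that vector-only cells show trackable comets and baseline inflammatory gene expression.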